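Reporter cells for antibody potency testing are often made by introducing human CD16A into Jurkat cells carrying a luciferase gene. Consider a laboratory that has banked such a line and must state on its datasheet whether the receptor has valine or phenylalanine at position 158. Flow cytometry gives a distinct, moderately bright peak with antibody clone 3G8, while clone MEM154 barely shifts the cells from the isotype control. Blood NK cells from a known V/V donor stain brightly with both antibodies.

The variant in an engineered line should be assigned from sequence. On primary NK cells, 3G8 detects both variants and MEM154 binds strongly only to V, so this pattern suggests F. However, NK-92 transfectants expressing V can show the same pattern, probably because they carry far less receptor than blood NK cells. That explanation has not been tested directly, and Jurkat cells need their own validation. The bright donor sample shows that the reagent works, but it cannot show that V would be detectable on a dimmer cell.

Proceed as follows.

1. Establish surface expression by dividing the geometric mean fluorescence with 3G8 by that with its isotype control. This is only an approximate measure of density, because 3G8 binds V somewhat better than F.
2. Obtain the verified construct sequence or, preferably, amplify and sequence cDNA from the banked line, covering residues 48 and 158. Residue 158 is numbered 176 in the precursor. Include parental cells to reveal any endogenous FCGR3A contribution, and a reaction without reverse transcriptase to reveal contaminating DNA.
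3. If more than one construct was introduced, use deep sequencing to measure the variant proportions, which may be unequal.
4. If supporting evidence from MEM154 is wanted, stain sequence-verified V and F Jurkat transfectants alongside the line, matching culture conditions and approximate 3G8 signal. Interpret MEM154, or its ratio to 3G8, only if those controls separate reproducibly. Otherwise, weak staining is uninformative.
5. Until the sequence is known, enter "CD16A-positive by 3G8; residue 158 undetermined" on the datasheet.

A functional assay cannot replace these steps, since the variants may respond similarly at saturating antibody and differences at lower doses can depend on the target. If sequencing returns V, accept the assignment. The faint MEM154 signal does not contradict it.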